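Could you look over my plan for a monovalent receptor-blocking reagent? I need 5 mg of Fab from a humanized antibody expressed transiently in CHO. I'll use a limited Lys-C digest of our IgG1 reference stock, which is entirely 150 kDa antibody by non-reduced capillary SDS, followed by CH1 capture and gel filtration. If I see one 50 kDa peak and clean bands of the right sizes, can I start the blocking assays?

Your peak will come from arms cut off antibodies whose heavy and light chains are already paired. Fab-sized heavy-chain homodimers are a concern when certain humanized Fd and light chains are co-expressed, and that route calls for non-reduced intact LC-MS. In your parent IgG, a homodimer would appear near 100 kDa, and your stock has none. Routine checks therefore suffice. Digest, capture, separate out uncut IgG, and run reduced and non-reduced gels. If they look as you expect, start the blocking assays.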